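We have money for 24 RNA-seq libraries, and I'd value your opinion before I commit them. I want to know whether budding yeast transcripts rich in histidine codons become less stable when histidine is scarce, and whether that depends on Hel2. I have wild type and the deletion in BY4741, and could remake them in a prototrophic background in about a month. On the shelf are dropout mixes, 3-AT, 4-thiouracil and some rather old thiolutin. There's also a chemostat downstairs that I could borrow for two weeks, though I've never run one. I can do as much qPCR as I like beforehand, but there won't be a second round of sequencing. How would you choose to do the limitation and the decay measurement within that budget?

I'd use your existing strains, shift them into histidine dropout medium, and measure decay by 4-thiouracil SLAM-seq. BY4741 lacks His3, the target of 3-AT, so withdrawal is the natural choice. Thiolutin perturbs decay itself, and a first chemostat run is too risky here.

Spend the libraries on two genotypes, with and without histidine, three biological replicates and two labelling times. Grow to an OD of about 0.4 with uracil reduced to around 10 mg/L, since these strains need it but it competes with the label. Filter into prewarmed medium, treating controls identically. After about 30 minutes, add 4-thiouracil and harvest into cold methanol at roughly 6 and 15 minutes. Protect the RNA from light, extract with DTT and alkylate with iodoacetamide.

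Estimate decay from the loss of unlabelled RNA, using an S. pombe spike-in per culture volume, since starved cells won't be at steady state. Fit incorporation separately for each condition, then test whether histidine codon content predicts destabilisation differently between genotypes, allowing for codon optimality and Gcn4 targets.

Beforehand, use HIS4 or ARG1 qPCR to choose the starvation time, and test 1 to 5 mM label by biotin pulldown and qPCR. Poor labelling during starvation is the main risk. If it's weak, try low histidine instead of none, and only then spend the month making prototrophs for 3-AT.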